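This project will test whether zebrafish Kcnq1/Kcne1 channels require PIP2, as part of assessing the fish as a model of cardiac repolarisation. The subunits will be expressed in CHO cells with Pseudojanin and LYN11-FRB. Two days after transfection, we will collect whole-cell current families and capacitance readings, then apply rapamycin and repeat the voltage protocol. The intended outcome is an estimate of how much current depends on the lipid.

These recordings come from cells that have lived for two days with an active phosphatase. Even unrecruited, Pseudojanin plus anchor can almost abolish a sensitive current, a loss that within-cell ratios cannot detect. Findings vary among laboratories, so we will test for it with the fish channel.

The primary analysis will use recordings made without rapamycin, two minutes after break-in. Groups will comprise channel only, dead Pseudojanin plus anchor, active Pseudojanin with and without anchor, and each single-activity variant plus anchor. We will select 10–25 cells per group by fluorescence, retaining those with negligible current.

End-of-pulse and peak tail currents will be divided by capacitance. At each voltage, basal inhibition = 1 − (mean test density / mean dead-control density). The remaining groups will test the dead construct's neutrality, the anchor's contribution, and the roles of PIP2 and PI4P.

If baselines agree, we will compare after/before ratios with time-matched dead controls. Otherwise, we will report the basal loss, attribute rapamycin responses only to surviving current, and measure surface and total channel protein alongside an export-blocker control.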